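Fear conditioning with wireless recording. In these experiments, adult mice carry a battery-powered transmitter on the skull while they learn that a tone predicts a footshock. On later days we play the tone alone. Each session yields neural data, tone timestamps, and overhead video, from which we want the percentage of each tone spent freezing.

A mouse resting its transmitter against the floor or wall can look just like a freezing mouse, even to trained scorers.

1. Before committing animals, film habituated, unshocked mice side-on for a whole session, with and without hardware. Even adult males can be affected, and the sparse evidence gives no safe weight.
2. If they prop, nose down or head tilted, or become unusually immobile, lighten or support the load and retest, because reviewing video later cannot resolve those bouts.
3. If this persists, measure freezing in a separate, unequipped cohort, whose stillness is interpretable.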